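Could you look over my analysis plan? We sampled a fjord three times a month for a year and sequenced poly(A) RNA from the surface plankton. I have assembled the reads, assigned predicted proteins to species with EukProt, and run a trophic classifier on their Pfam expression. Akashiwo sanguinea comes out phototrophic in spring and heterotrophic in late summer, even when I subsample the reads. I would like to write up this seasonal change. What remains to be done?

Repeat the binning with a second database before you write. A bin holds only transcripts resembling its reference, so reference gaps look like silent genes. That can create or erase a seasonal switch, and every subsample inherits the same gaps.

Check Akashiwo coverage in EukProt and PhyloDB, adding transcriptomes where needed. Note shared sources, which make agreement less informative. Search each database separately with identical settings. Best hits above 90% identity are a workable but unvalidated start.

For each sample and database, keep the model's Pfam features, fill absences with zeros and apply the training scaler. Classify only profiles passing its completeness rule. Plot each database's monthly majority calls side by side, marking insufficient data separately.

Then sum transcripts per million by KEGG pathway within each bin. Does photosynthesis or carbon fixation fall in late summer relative to digestion, fatty acid degradation and autophagy?

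Report a predicted shift only if both databases show it and the pathways fit. Otherwise, call it unresolved and compare the bins' contigs and detected features. Confirmation requires feeding measurements.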